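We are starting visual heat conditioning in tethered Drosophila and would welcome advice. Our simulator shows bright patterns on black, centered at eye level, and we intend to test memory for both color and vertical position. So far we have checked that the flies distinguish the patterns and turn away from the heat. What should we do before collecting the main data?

Your patterns sit at eye level on black, where memory can be near zero even when both your checks pass. Raise the color patterns to +20°, and give bars differing in vertical position an average elevation of +10°.

Level every head under a scaled eyepiece, because frontal retinal elevation is roughly pattern elevation minus upward pitch.

These angles rest on one strain and rig, so pilot −20° to +30° in 10° steps with separate flies. Select by heat-off preference, (safe time − punished time)/total time, and confirm in new animals.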